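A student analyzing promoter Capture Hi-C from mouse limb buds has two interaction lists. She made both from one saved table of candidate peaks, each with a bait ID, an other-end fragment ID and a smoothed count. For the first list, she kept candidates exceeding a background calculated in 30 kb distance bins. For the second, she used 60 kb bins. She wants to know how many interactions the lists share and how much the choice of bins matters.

**Question 1. Should she require identical fragment pairs when comparing the lists?**

Yes. The reason for relaxing that requirement arises when peaks are located independently in replicate libraries. Sparse sampling then places the same loop on different fragments, leaving exact agreement at less than 10% for ChiCMaxima and up to about half for GOTHiC, without showing which finds better loops. In that setting, one picks a tolerance from nearest-call distances, usually about 20 kb, although this cannot distinguish individual enhancers. Findings are not uniform across labs, so one also checks the matches against overlaid bait profiles.

Her peaks were located once, in the saved table. A background filter can keep or reject a candidate but cannot move it. Any candidate passing both filters must have the same IDs in both lists.

**Question 2. How should she calculate the overlap?**

First, she should combine bait ID and other-end ID into a key. Second, she should verify that each key appears at most once per list and exists in the saved table. Third, she should join the lists on that key and count the shared rows, S. Fourth, with list sizes N₁ and N₂, she should report S/N₁, S/N₂ and the shared fraction of the union, S/(N₁ + N₂ − S), labeling each denominator. Finally, she should tabulate the unmatched candidates with their smoothed counts, both background values and their distances from the bait.

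**Question 3. What does an unmatched interaction mean?**

It means that the candidate's signal exceeded one background value but not the other, which her final table should confirm. Many such cases would show that her list is sensitive to bin width. Pairing a rejected candidate with a surviving neighbor would hide some of that sensitivity. She can therefore read the exact overlap directly as stability under this filter change, while recognizing that it does not measure biological reproducibility.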